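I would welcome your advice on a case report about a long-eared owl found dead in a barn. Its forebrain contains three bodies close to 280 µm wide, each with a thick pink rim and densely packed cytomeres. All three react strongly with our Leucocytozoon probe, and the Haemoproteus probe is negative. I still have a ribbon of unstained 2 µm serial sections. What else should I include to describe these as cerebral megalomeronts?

First stain an adjacent section for alpha-smooth muscle actin to see whether that rim is a vessel wall. Numerous ordinary meronts sharing a lumen can produce exactly this picture, and your probe binds either stage.

Heat the section in pH 6 citrate at 97 °C for 20 minutes, then try clone 1A4 at 1:500 for 30 minutes, titrating against nearby normal vessels. Look for labeled muscle or pericytes at the rim. Along your ribbon, seek lining cells, erythrocytes behind an intact wall, and branches leading to capillaries. You need several findings together, as a true capsule can also contain actin.

If labeling and anatomy both indicate a vessel, describe an intravascular meront cluster, give 280 µm as the cluster's width, and mention any blockage or tissue reaction. Keep "megalomeront" if further levels reveal one enlarged host cell with its giant nucleus, the central body. Otherwise, leave the stage undetermined.

This distinction rests on very little material so far, so check it at several levels and show those images in your report.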